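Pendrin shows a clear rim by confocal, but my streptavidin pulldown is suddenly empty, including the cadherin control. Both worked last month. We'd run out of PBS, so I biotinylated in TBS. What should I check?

The TBS is almost certainly responsible. Tris has a primary amine that consumes NHS ester biotin reagents, which explains losing cadherin too. Repeat with fresh cells:

- Wash three times in cold PBS with 0.1 mM calcium chloride and 1 mM magnesium chloride. HEPES-buffered saline at pH 7.5 to 8 also works.
- Label for 30 minutes on ice at 0.5 to 1 mg/mL, dissolving the reagent immediately before use.
- Quench afterward with 100 mM glycine or your TBS.

If cadherin is still missing, run some lysate without reducing agent and probe with streptavidin-HRP. A broad smear means labeling worked, so check the beads and keep DTT out of the lysis buffer if your biotin is cleavable. Just a few endogenous bands suggests hydrolyzed reagent, so open a new vial.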